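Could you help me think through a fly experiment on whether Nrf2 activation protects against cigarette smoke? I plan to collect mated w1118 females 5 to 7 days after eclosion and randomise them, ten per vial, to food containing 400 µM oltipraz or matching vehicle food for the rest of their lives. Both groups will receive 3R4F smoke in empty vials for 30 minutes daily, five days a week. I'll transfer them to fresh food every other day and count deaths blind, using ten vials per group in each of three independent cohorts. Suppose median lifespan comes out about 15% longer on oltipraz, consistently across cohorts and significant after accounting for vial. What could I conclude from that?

You could conclude that oltipraz extends the life of smoke-exposed females, but not yet that it protects against smoke, or that Nrf2 is responsible.

Every fly in your design gets smoke, so I would ask whether the drug would have done the same in clean air. That is a real possibility. The fly Nrf2 pathway, CncC/Keap1, influences ordinary ageing, and a drug in the food can also alter feeding or egg laying, both of which affect female lifespan. A 15% gain is well within reach of such effects. Randomisation, blinding and repeated cohorts make the difference believable, but they cannot separate these explanations.

Add oltipraz and vehicle groups that receive identical sessions in empty vials with air, and test the drug-by-smoke interaction, accounting for vial and cohort. If smoke shortens life and oltipraz reduces that penalty, you have evidence of protection. A similar proportional gain in air would point to a general longevity effect. To attribute either to Nrf2, check that the benefit disappears with adult-specific cncC knockdown.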